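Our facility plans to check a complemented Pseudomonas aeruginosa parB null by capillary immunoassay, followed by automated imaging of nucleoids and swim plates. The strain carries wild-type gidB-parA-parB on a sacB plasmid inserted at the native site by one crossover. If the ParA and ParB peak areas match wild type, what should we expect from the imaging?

One crossover leaves the vector and a duplication in the chromosome. Peak areas, like blot bands, measure pooled protein, so equal peaks establish neither a normal locus nor working segregation. Imaging may therefore still reveal anucleate cells and poor swimming. Such failure is known from a single unquantified observation, so its size cannot be predicted, and its cause is unknown.

Completing the exchange restores both traits. Image against wild type and mutant under identical conditions. If rescue falls short, select the second crossover, verify it by PCR and sequencing, and reimage before suspecting another mutation.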